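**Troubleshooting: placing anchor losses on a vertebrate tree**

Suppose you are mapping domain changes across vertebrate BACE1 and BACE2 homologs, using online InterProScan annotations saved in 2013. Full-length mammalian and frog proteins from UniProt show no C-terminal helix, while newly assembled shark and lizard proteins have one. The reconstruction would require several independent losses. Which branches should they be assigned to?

**Likely fault:** The losses may be false. At that date, the online service left terminal helices unreported in BACE sequences identical to UniProt entries, while reporting them in novel ones.

**Fix:** Recode those absences as unknown. Analyse the unaltered proteins with standalone TMHMM and SignalP. Alternatively, resubmit working copies carrying one recorded, conservative substitution placed away from either end and from hydrophobic segments. Score an anchor wherever a C-terminal helix follows the protease domain. Then repeat the reconstruction with the corrected states, on a tree built from the original sequences.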